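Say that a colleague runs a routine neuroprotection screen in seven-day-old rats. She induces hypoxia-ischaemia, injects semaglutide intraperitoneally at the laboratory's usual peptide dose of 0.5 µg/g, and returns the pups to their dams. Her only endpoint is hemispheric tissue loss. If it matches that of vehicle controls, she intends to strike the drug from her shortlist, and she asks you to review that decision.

Dropping it would be premature. Semaglutide can cause prolonged hypoglycaemia in injured neonatal mice, at a dose that fails to protect. Whether rats respond alike is unknown, so she should measure blood glucose in injured pups 30 minutes, 2 hours and 24 hours after drug or vehicle.

If the drug lowers it, the first thing to try is one 0.25 µg/g injection with 2 mg/g oral glucose, alongside controls given vehicle plus glucose. She should confirm that the readings recover, count deaths in each group, and then decide from the repeated tissue measurements.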